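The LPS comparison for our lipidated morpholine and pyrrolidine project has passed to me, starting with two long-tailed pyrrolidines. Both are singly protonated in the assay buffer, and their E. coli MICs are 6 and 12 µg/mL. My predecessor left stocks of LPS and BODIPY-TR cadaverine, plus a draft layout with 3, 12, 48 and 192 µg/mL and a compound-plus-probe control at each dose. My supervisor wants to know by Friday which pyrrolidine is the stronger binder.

The draft seems to assume that a lone charge binds weakly and needs a huge dose to saturate. I doubt that on both counts. Such amphiphiles may give a sizeable response at a quarter of the MIC, and their curves can crest around the MIC and descend from about double it. At 48 and 192 µg/mL, I might simply be ranking which compound loses less signal.

The suspected cause is self-quenching of displaced probe in micelles containing both amphiphile and LPS. The planned controls contain no LPS, so they could pass regardless. Nor can I rely on clear wells, a tidy colistin curve or staying under the pure compound's critical micelle concentration.

Here is what I will do instead.

1. I will pencil in 0.75, 1.5, 3 and 6 µg/mL for the more potent compound and 1.5, 3, 6 and 12 µg/mL for the other. Each series runs from an eighth of the MIC to the MIC.
2. Before the main plate, I will scout up to 24 and 48 µg/mL respectively, with LPS in the wells. The MIC rule has little evidence behind it, and the turn probably depends on lipophilicity and the compound-to-LPS ratio.
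3. I will drop the doses if the crest is early, or add twofold steps if the signal is still low and growing. LPS, probe, buffer and incubation time will match between runs.
4. I will measure replicates of LPS plus probe (F0), that mixture with 60 µg/mL colistin (Fref) and each sample (F), then calculate 100 × (F − F0)/(Fref − F0).
5. Wherever a curve drops by more than replicate error, I will record suspected quenching and show those points without fitting them. I will not use the crest as a binding maximum.
6. Friday's answer will compare the compounds at the same micromolar concentrations, within the range where both signals increase.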